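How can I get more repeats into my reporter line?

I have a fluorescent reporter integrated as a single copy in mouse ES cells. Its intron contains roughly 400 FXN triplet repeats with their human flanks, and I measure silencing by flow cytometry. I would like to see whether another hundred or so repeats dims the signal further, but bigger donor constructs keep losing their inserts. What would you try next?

Best answer: Electroporate wild-type Cas9 protein complexed with one guide that cuts unique sequence about 15 bp outside the repeat. You need no donor. Nicking sounds gentler and works at C9orf72, but it may give you nothing with this triplet. After a full break, most FXN tracts stay the same size, while around 3% of clones gain roughly 100–240 repeats. Screen 200–300 colonies by spanning PCR and confirm with long reads. Evidence is thin and labs report mixed outcomes, so first compare nuclease and nickase in your own reporter line.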